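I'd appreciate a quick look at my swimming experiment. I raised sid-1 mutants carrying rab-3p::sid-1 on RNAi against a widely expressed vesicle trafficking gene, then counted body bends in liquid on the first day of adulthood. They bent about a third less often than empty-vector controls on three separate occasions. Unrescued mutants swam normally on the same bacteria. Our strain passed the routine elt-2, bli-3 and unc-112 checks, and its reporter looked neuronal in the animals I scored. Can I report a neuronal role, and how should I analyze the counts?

Yes, you can report a neuronal role. Tissue assignment with this strain becomes doubtful in lifespan and late-life assays, because rab-3 transgenes can begin expressing in the intestine at around day 5 of adulthood. An effect in older worms could then come from neurons, gut or both. You scored yours on day 1, several days before that onset, and your specificity checks cover the ages you used. Whatever the promoter does later cannot alter counts already taken, so you need no aged imaging or separate intestinal knockdown.

Go ahead with the usual analysis. Calculate mean bends per minute for each plate, and fit a model with strain, RNAi treatment and their interaction, using experimental day as a block. The interaction tests whether knockdown slows the rescued animals more than the unrescued ones. Report that difference with its confidence interval, show each repeat, and check that the RNAi clone has no likely second target. You can then state that neuronal knockdown of the gene impairs swimming in day 1 adults.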